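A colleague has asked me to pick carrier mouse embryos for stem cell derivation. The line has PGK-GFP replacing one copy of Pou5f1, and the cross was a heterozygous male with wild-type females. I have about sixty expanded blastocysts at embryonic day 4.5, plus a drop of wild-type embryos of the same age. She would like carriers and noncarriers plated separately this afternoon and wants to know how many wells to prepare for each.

Most people would simply put the dish under the fluorescence microscope and take the green embryos as carriers. Before doing that, I should ask whether a carrier could still be dark at this age.

That happens when embryos are scored before the reporter's host gene is strongly transcribed. Even with its own PGK promoter, a cassette can remain weak until around the 8-cell stage at Pou5f1, or until the blastocyst at Sox2. Sorting ahead of that point leaves carriers among the supposed controls.

My cassette is at Pou5f1, and these are expanded blastocysts, roughly two days beyond the expected onset. The timing problem does not arise, so an ordinary sort is right. The mothers are wild type, so the eggs brought no GFP with them either.

1. I will ask her for about thirty wells per group, with some spares for chance variation. The visible fraction is transmission multiplied by the fraction of carriers detectable, which here is about 0.5 × 1.

2. I will image the wild-type drop first to establish autofluorescence, then keep the exposure and gain fixed.

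3. I will examine each embryo briefly in warm handling medium. Those clearly above background go into the carrier drop, and those matching the controls go into the noncarrier drop. Damaged or ambiguous embryos get set aside.

4. I will count both groups to check that roughly half are green. A difference of a few embryos from thirty is normal sampling variation.

5. I will plate one embryo per labelled well. The resulting lines will get our routine PCR confirmation once there are cells to spare.

There is no reason to culture the embryos longer or arrange a time course. She can have both groups this afternoon.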